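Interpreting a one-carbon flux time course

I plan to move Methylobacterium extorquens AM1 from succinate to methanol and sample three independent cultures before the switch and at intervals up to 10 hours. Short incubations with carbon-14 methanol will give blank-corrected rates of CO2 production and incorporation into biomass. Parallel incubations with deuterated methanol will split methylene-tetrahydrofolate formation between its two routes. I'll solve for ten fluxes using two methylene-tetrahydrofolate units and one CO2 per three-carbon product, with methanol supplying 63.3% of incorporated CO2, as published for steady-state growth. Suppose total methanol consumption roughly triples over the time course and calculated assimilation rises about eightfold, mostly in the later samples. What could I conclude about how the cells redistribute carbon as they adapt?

The 63.3% figure comes from steady-state growth, and it is unlikely to hold exactly while cells switch substrate. Early on, more of the CO2 they fix may be unlabelled. What matters is how far that can move the calculation.

Each three-carbon product contains two labelled methylene carbons plus a fraction f of a labelled CO2, so assimilation is the measured carbon-14 incorporation divided by (2 + f). You are dividing by 2.633, and the true divisor must lie between 2 and 3. Any one assimilation value could therefore be at most about 32% higher or 12% lower than calculated. Even if f swung from zero to one over the experiment, the eightfold rise would still be about fivefold, and the opposite swing would make it twelvefold. Total methanol consumption is the sum of measured label in CO2 and biomass, so its tripling does not depend on f.

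You can therefore conclude that the cells send a growing share of their methanol into biomass as they adapt. An eightfold rise in assimilation against a threefold rise in consumption means that share increases roughly 2.7-fold, and still about 1.8-fold in the least favourable case. Early after the switch, methanol goes predominantly to CO2, supplying energy and reducing power, and assimilation catches up later. Absolute oxidation can keep rising while its share falls. Report that sequence, with the variation among your three cultures and the assumed CO2 fraction stated.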